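Dear student,

When urea-treated proteins enter isolated mitochondria poorly, it is easy to blame weak targeting signals. Yet precipitation and urea can hinder precisely the proteins with strong signals, probably by removing helpers picked up in the extract where they were made.

Likewise, antibody capture from purified yeast DNA can miss RNA–DNA hybrids at newly activated genes while finding them at a steadily expressed one. The missing hybrids probably come apart during extraction. Each preparation seems to erase a fragile association before anyone measures it.

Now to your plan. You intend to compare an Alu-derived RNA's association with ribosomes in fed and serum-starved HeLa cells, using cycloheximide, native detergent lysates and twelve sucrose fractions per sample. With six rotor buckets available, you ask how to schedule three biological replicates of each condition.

Your RNA could slip away like those helpers, while the polysomes persist like the stable hybrids. Every replicate might then show little binding and no difference. Urea can be skipped, but your gradient can't, so stabilise the cells first.

Give the first spin to a pilot, since retention can require about 2% formaldehyde, well beyond customary polysome fixation. Fix for 10 minutes at room temperature at 0, 0.5, 1, 2 and 3%, quench with glycine, and sonicate, which fixed polysomes tolerate. Expect wider peaks. Take the dose where the RNA's share at 40S and heavier stops rising, or the last before lysis falters. Then run your three fed and starved pairs at that dose.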